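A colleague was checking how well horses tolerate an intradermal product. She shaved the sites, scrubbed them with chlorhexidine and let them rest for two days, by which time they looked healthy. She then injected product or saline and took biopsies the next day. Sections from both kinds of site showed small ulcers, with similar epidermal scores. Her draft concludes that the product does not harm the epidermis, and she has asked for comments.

The safety claim should come out. Shaving and scrubbing can leave horse skin microscopically ulcerated and inflamed days later, however healthy it looks. Matching ulcers at saline sites point to preparation, and that damage could conceal injury from the product. She should report the epidermal comparison as inconclusive and blame the product only for ulceration above this background. A repeat should include prepared but uninjected skin and untouched skin. She could also clip gently and shave only just before biopsy, checking this untested remedy with pilot samples first.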